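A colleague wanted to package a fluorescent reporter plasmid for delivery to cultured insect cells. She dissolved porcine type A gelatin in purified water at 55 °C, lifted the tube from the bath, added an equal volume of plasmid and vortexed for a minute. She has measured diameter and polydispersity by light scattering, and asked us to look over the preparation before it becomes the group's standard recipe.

Remake the batch with one change. Dissolve the gelatin at 55 °C, but bring both solutions to 37 °C before combining them. Hot mixing can give particles over twice as large and much less uniform, and even room temperature does better. Gelatin may need its helical structure to pack DNA tightly, although this is unproven. The evidence covers one formulation, so confirm it by sizing both batches. If the particles need stabilizing, apply heat after assembly, with four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C.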